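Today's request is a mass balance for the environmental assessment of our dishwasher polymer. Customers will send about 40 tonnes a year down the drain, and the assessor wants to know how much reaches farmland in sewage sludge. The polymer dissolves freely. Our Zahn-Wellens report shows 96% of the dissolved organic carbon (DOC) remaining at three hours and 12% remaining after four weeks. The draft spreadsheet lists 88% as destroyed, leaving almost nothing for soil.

I can't keep that entry, because the missing carbon might be in the very sludge I am supposed to account for. Breakdown products can sorb long after a clean three-hour sample, and DOC would fall just the same. Until I know more, I'll include a scenario in which everything removed travels with the solids.

To narrow it down, I'll order 28 days of sealed-bottle respirometry with initial and final DOC from those bottles. I'll specify 100–500 mg/L washed sludge, 2.5–4 mg solids per mg polymer carbon, CO₂ traps, ample headspace oxygen, replicates, blanks, and reference and toxicity controls. Biodegradation is then blank-corrected oxygen uptake divided by the dose's theoretical oxygen demand, times 100.

If oxygen passes 60% and trails DOC by only 10–20 points or so, ordinary growth explains the difference. If it fails and trails badly, I'll keep the soil route and request residue analysis. I won't borrow a correction factor, since the evidence for this overestimate is too narrow to supply one. Neither percentage translates directly into treatment plant performance.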